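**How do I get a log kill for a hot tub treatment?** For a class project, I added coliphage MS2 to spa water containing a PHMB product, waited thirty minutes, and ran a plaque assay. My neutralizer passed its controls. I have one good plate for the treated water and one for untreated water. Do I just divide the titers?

**Best answer:** People usually take log₁₀(control ÷ treated), but PHMB can clump infectious phages into single plaque-formers, inflating that figure despite good neutralization. Coliphage evidence is thin, so check yours. Sample at 0, 2, 10, 20 and 30 minutes in three runs, plating consecutive tenfold dilutions. Counts should drop tenfold per step, and titers should never rebound beyond control scatter. If either check repeatedly fails, write "not quantifiable, aggregation suspected." Otherwise, report a reduction in plaque-forming units, since stable clumps could pass both checks.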